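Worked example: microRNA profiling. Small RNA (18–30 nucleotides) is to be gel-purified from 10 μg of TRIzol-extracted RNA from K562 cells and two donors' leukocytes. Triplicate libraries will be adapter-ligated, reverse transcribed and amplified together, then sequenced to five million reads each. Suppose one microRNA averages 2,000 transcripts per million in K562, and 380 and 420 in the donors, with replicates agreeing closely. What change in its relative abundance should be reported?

Your donors average 400 transcripts per million, so the ratio is 2,000 divided by 400, or five. At five million reads, those values correspond to as many as 10,000 and 2,000 reads per library. Even if only half the reads are usable, counting noise is just a few percent.

Adapter ligation and PCR can favour some microRNA sequences over others by large factors. However, you are comparing the same sequence in libraries prepared together, so its capture efficiency should largely cancel in the ratio. To erase the difference, that efficiency would have to differ fivefold between sample types, and nothing here suggests such a change. This bias would matter much more if you were comparing two different microRNAs.

Normalisation also deserves a thought, because transcripts per million measures a share of the library. A few dominant microRNAs in leukocytes could reduce the share of all the others, and the two cell types need not contain equal amounts of small RNA. That limits claims about copies per cell, but you asked about relative abundance, which is what these values measure.

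Report that the microRNA has about fivefold higher relative abundance in K562 than in the donor leukocytes, a log2 fold change of about 2.3. The ratios against the individual donors are 5.3 and 4.8.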